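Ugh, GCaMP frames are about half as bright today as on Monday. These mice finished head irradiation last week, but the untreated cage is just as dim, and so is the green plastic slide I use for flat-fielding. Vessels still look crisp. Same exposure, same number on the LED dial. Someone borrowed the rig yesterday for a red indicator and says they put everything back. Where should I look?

Start with the filters. A dim slide puts the fault in the rig, and a twofold loss suggests a leftover neutral density filter, a 50/50 splitter or the wrong cube. Image the slide as you check each of these:

- Confirm the excitation filter, dichroic and emission filter are yours and fully seated, with all light going to your camera.
- Check the irises, lens aperture, light guide seating and LED current limit, which can change output at the same dial setting.
- Compare gain, binning and bit depth with Monday's metadata.

If you have an earlier reading, measure blue power at the sample. Low power means excitation, while normal power means collection or camera. Failing that, retrace the swap with the borrower before turning up the LED. Once it's fixed, retake your flats and darks, and flag today's data.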